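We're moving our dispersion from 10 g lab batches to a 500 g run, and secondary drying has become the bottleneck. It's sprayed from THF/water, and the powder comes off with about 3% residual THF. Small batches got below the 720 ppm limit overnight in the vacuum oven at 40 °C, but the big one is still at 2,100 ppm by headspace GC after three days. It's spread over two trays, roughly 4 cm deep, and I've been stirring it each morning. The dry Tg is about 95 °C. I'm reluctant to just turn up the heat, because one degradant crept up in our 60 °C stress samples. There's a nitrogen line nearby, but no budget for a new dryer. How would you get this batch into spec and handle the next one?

Spread the powder thinner and bleed nitrogen through the oven, staying at 40 °C. Your small batches dried well, so the likely problem is THF vapor lingering in a deep bed and an unswept chamber.

Sieve out any lumps and aim for 1 cm deep, which means about eight of your current trays, or drying in portions. Use metal trays directly on the shelves. With the pump running, admit enough nitrogen to hold roughly 50 to 100 mbar, keeping the flow away from the powder. Use a cold trap and vent to extraction.

Put a few grams in a thin layer alongside, and test both at 24 and 48 hours. If only that sample passes, depth is still limiting. If both stall, check the powder temperature, then suspect slow diffusion from larger or denser particles. In that case, try 45 to 50 °C on a small portion and check the degradant. The fallback is nitrogen at about 30% RH and atmospheric pressure, since water loosens the glass and helps THF escape. Follow it with a dry step, and confirm water content and amorphous form by Karl Fischer and XRPD.

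Next time, start thin and swept straight after spraying, aim for 500 ppm to leave a margin, and keep particle size close to the lab batches. Check your THF for peroxides too, as they could contribute to that degradant.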